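An unstained nematode larva is easily read as lacking the protein sought. Yet antibodies enter only after its outer cuticle is partly digested, and strains differ, for unknown reasons, in how long that takes. A blank animal may simply be impermeable.

A negative kidney stone culture can mislead too. Brief hand grinding probably leaves microbes trapped in coarse fragments, whereas beating the stone to a slurry can recover them. In both cases, the result depends on how thoroughly the specimen was opened.

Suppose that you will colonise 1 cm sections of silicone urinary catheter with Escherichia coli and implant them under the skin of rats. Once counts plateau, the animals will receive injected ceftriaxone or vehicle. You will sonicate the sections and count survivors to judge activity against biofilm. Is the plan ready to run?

Notice that the assay needs something to cross into an enclosed space. Wherever crossing is difficult, the response is understated.

| Case | Must pass | Obstacle | False reading |
|---|---|---|---|
| Larva | Antibody, inward | Cuticle | No protein |
| Stone | Microbes, outward | Probably coarse fragments | No infection |
| Implant | Drug, inward | Probably a plugged tube | No activity |

Treated counts could therefore stay misleadingly high. Unlike the stone, the implant cannot be rescued by better processing at harvest, because dosing is already over.

Catheter pieces under mouse skin lack blood flow and become blocked by tissue and immune cells, which can make an active antibiotic look ineffective against staphylococci. For this organism, drug and host, that is a suspicion to test. Cut the sections lengthwise before inoculation and implant them with the opened lumen down against the tissue. First pilot them alongside intact sections, with vehicle controls for each shape. A larger reduction on opened sections would point to shielding.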